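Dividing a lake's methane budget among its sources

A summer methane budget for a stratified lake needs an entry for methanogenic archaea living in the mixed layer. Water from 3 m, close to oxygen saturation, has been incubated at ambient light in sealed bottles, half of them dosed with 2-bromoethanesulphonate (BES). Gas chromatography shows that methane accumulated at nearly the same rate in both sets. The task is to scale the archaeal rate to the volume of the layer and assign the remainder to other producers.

These bottles cannot yet supply the entry. BES inhibits methanogens, but in lit, oxygenated water it can also stimulate methane production, sometimes many-fold and without detectable methanogen activity. Thus:

control rate − BES rate = eM − S

M is methanogenic production, e is the fraction inhibited, and S is the extra net production BES causes elsewhere. Matching rates could mean that S offsets eM, so they set no upper limit on M, even if inhibition is complete. Gather independent evidence before scaling up.

1. Most importantly, measure mcrA and methanogen 16S rRNA genes and transcripts at the start and end of incubation, especially in unamended water. Absence at adequate detection limits supports a minor contribution. Expression together with a decrease under BES supports a contribution of undetermined size.

2. Incubate control and BES bottles in light and darkness, adding a high-light treatment of about 500 µmol photons per square metre per second. Similar increases under BES and high light suggest phototrophs, although light also inhibits methane oxidation. Check for abiotic production in sterile-filtered water with and without BES.

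3. Sacrifice triplicates several times within the first day, monitor oxygen, and compare slopes with two-sided tests. Fit longer runs piecewise.

4. Normalize transcripts to recA for phnJ (methylphosphonate cleavage), pmoA (oxidation), and the pigment synthesis reductases DPOR and COR. Higher reductase expression under BES warns that other organisms are responding.

5. If oxidation is negligible, calculate each treatment's source signature from concentrations (C) and carbon isotope values (δ): δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial). BES-stimulated methane can be as light as archaeal methane.

Until then, enter the control rate as net production of unassigned origin and report the net BES effect separately. Repeat across dates, because stimulation varies too much for a fixed correction. Cancellation is inferred, the phototroph link is correlational, and the dark and filtered controls are suggested precautions. This reasoning has not been established for the budget's anoxic sediment term.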